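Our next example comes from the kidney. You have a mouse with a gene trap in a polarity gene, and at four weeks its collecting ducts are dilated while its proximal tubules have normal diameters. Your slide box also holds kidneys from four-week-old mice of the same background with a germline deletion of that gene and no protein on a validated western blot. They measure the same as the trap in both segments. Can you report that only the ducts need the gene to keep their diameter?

When would we hesitate over a claim like that? We would hesitate if the healthy tissue had been seen only in a trap. The coding exons are usually still there, the cell can sometimes splice past the cassette, and a trickle of protein may keep the less demanding tissue looking fine. Then a shared requirement passes for a selective one.

But think about what else is in your slide box. Those deletion animals have no protein to fall back on, and their proximal tubules are still normal. The age matches, the background matches, and you measured the same thing in the same segments. Leftover function cannot be what spares those tubules.

So yes, take the result at face value. Average the diameters for each segment within each mouse, compare mutants with their wild-type littermates, and give the differences with confidence intervals. Report that at four weeks the gene is needed for normal diameter in collecting ducts, with no detectable requirement in proximal tubules. And keep your trap colony, because it is a perfectly good tool for this measurement.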